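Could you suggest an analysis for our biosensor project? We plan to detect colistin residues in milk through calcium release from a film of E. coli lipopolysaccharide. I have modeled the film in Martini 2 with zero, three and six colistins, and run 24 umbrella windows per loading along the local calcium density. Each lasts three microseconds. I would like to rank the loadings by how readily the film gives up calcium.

Your profiles record everything the film does as calcium leaves. In Martini 2, that can include sugars, ions and water freezing, at milder depletion as colistin increases. Even a converged ranking could therefore be backwards.

Before ranking, average separate calcium, sugar and headgroup-water density maps over each window's last microsecond, and measure phosphate root mean square fluctuations. Flag windows showing crisp spots and less motion than the unrestrained, colistin-free film. Rank only across densities unflagged at every loading, if any remain. Support for this precaution is limited, so test the trend with all-atom runs.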